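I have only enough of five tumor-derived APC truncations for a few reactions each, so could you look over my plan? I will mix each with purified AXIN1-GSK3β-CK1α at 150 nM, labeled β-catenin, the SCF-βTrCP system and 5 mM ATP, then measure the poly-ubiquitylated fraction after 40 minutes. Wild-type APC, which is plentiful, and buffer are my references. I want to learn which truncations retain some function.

Add a partial dose of GSK3 inhibitor throughout, including both references. Otherwise AXIN1's kinases generate such a high background that residual APC function disappears into it. At your ATP concentration, about 5 µM CHIR-99021 slows the buffer reaction much more than the APC reaction, opening a gap of around sixfold at 30 minutes. Because the optimum may differ between preparations, spend some wild type on a 0 to 20 µM titration first. Use your scarce truncations only at the dose that best separates the references while leaving buffer measurable and substrate unspent.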